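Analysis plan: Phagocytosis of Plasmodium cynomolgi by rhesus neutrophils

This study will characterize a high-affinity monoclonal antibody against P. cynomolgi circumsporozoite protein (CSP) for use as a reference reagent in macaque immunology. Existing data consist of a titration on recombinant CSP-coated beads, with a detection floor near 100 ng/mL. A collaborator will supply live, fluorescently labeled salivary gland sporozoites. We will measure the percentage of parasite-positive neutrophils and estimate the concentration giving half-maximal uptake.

Dose selection. The initial series will be 125, 25, 5, 1, 0.2 and 0.04 ng/mL, placing nearly every point below the bead floor. Coated beads can make an antibody look far weaker than it is on sporozoites, where low ng/mL concentrations may suffice. Copying the bead range could yield only a plateau, from which no midpoint can be estimated, and could mix direct killing into the readout.

Conditions. About 10,000 sporozoites will be incubated with antibody for 25 minutes at 37°C, centrifuged with an equal number of neutrophils, and incubated for 25 minutes more. Volume, parasite count and parasite source will remain constant. Controls will include antibody-free wells and top-dose viability without neutrophils.

Decision rules. Support for this range is limited and comes from transgenic rodent parasites, so the first run will test its suitability for this species. Uniformly high uptake will trigger a lower series. Uptake still increasing at the highest dose will trigger an upward extension with viability monitoring. Once the midpoint is bracketed, we will repeat with closer spacing and estimate the EC50 from the live-parasite data alone.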